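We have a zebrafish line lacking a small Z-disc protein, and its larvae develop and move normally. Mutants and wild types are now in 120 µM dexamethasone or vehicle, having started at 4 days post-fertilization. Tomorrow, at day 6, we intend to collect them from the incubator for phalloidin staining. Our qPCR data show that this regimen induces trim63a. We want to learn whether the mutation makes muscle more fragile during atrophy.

These larvae will have spent both days resting in an incubator, placing little load on their muscles. Consider what that does to the count.

A fiber detaches when its load exceeds the strength of its attachment. The expected count is therefore the number of fibers multiplied by the fraction whose strength falls below their load. Dexamethasone may lower strength, and the mutation may lower it further, but if resting load stays below both values, both genotypes score about zero despite trim63a induction. To separate them, load must rise until weak fibers fail while healthy ones hold.

Heat encourages the necessary swimming. When treatment ends, hold awake larvae at 39 °C for 1 hour, leaving half of each group at 28.5 °C. Afterward, note deaths, anesthetize, fix immediately, stain, and count detachments blind.

The argument assumes similar loads, so confirm that the genotypes swim comparably. It also requires an intermediate load, so adjust the duration until treated wild types are mildly damaged and vehicle controls barely affected. The mechanical explanation is inferred, and heat itself stresses proteins, so call the result susceptibility to detachment under heat challenge.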